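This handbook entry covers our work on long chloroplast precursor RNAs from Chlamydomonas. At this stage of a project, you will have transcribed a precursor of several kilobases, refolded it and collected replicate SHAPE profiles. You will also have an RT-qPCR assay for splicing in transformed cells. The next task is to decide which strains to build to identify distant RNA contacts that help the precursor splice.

1. Compute full-length folds both with and without SHAPE. Contacts that need splicing factors may be absent after refolding, and resampling a restrained fold may not recover them. Sample both runs, leave distance unlimited and force only verified structures.
2. Allocate strains to shared, SHAPE-only and thermodynamics-only helices, roughly 4:3:3. Rank by probability within classes, because averaging hides candidates unique to one run.
3. Retain thermodynamics-only helices despite reactive strands or local alternatives. Those features describe the dominant form in the tube, as would repeat probing.
4. Note complementary segments separated by few base pairs in the SHAPE model. They may be poised to pair, although this clue is unproven.
5. Build both single mutants and the compensatory double, and normalize splicing to wild type. Independent defects multiply, so look for a double clearly above both singles and their product. Retest weak effects under limiting conditions.
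6. Log outcomes by class, because evidence for this scheme is slight. Do not exclude contacts missing from both folds, since standard folding omits pseudoknots.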